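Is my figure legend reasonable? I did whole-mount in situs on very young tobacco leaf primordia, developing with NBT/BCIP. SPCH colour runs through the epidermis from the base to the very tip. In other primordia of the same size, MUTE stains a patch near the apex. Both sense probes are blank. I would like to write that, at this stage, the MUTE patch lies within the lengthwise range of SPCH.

Yes, that wording is fine. NBT/BCIP causes trouble when you draw a boundary against unstained tissue, where scattered SPCH cells may have escaped detection. Such a boundary calls for tyramide fluorescence and confocal imaging. Your SPCH signal already reaches both ends, so finding extra cells could not lengthen its range or put the MUTE patch outside it. Measure the stained extents as fractions of primordium length, show the sense controls, and use the images you have. Just keep the claim regional, as separate specimens cannot show that one cell contains both transcripts.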